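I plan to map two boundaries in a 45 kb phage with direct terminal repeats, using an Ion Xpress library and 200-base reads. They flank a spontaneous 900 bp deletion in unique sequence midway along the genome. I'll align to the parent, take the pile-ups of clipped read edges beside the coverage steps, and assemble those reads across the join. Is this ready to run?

Transposase bias is the familiar objection to read edges, but your kit uses no transposase. More interesting is that two signals from one preparation can share an error and so appear to confirm each other. Calcium and strontium can both make a working ion channel seem absent, because one binding-site mutation defeats both.

At phage termini, Ion Torrent peaks and steps can likewise fall together about 75 bp too far in, so those positions need run-off Sanger sequencing. That error depends on inferring a molecule's end from where its fragments stop. Your boundaries are internal, and your reads carry on through the junction, spelling out the sequence on either side. Run it as planned, and report the breakpoints from the assembled join.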